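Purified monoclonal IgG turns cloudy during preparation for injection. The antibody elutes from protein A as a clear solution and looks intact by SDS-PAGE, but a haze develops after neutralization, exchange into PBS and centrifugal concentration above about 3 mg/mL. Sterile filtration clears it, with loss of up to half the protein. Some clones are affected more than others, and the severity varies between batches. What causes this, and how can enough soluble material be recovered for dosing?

The haze is most likely aggregated IgG, seeded by acid elution and worsened by high local concentration at the concentrator membrane. SDS-PAGE misses it because SDS dissociates noncovalent aggregates. There are three main contributors:

- Acid damage best explains batch variation. Elute at pH 3.3 to 3.5 if the clone allows, and immediately bring fractions to about pH 6 with gentle mixing.
- PBS may suit some clones poorly, especially near their isoelectric point. Exchange into 20 mM histidine, pH 5.5 to 6.0, with 8% sucrose or 150 mM NaCl before concentrating.
- Long spins overconcentrate protein at the membrane. Spin for five minutes at a time, mix between spins, and avoid overshooting. Adding 0.02% polysorbate 80 afterward protects against handling damage.

To distinguish these, concentrate small portions of one eluate in PBS and histidine, then compare soluble recovery by A280. Aggregates on size exclusion before concentration implicate elution or the harvest, while haze that clears on dilution suggests a solubility limit.

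Finish by spinning out particles and passing through a 0.22 µm low-binding filter. Measure concentration afterward, check endotoxin, and aim for at least 95% monomer, polishing by size exclusion if necessary.

For stubborn clones, stay at 2 mg/mL and inject more volume. For a mouse, 250 µL intraperitoneally delivers 0.5 mg.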